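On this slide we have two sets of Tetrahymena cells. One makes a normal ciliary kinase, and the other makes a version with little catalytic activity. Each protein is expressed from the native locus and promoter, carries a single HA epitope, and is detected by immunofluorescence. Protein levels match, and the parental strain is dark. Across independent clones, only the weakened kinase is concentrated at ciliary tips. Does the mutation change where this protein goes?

It does, and the straightforward reading is the right one here. Think about when you would hesitate. With an overproduced GFP fusion, the fluorescent protein might stick weakly to itself and retain a mutant that had become crowded at the tip. Wild type could escape despite having the same label, so you would rebuild both with an unrelated monomeric tag.

Now look at what these cells contain. The label is a short epitope, and expression is native. There is no fluorescent protein to self-associate. This is already the sort of evidence we would use to settle a doubtful GFP result, so we carry on.

We measure mean intensity at the tip and along the shaft, subtract background from both, and divide the first by the second. An even distribution gives about one. We compare the two genotypes against the spread among their clones. After that, we stain a transport marker to see whether the machinery gathers there too, and begin asking whether the kinase arrives faster, stays longer or is carried back less efficiently.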